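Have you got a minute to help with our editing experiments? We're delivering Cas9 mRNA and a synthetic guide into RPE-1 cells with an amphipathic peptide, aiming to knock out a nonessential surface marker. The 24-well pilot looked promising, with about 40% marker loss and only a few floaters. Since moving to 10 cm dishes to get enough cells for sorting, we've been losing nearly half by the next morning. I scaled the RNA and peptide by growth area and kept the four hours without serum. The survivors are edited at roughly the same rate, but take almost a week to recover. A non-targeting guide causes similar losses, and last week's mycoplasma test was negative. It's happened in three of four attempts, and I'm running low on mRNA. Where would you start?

I'd start with the medium volume, because scaling by area may have raised the peptide concentration. A 10 cm dish has about 30 times the area of a 24-well, so 500 µL scales to 15 mL. If you used 5 to 8 mL, the cells saw two to three times the concentration, and membrane lysis can rise steeply over that range. Match the pilot's concentration and volume per area. The non-targeting result points to delivery rather than cutting.

If those already match, I'd suspect mixing next. Larger batches can form aggregates, and adding them straight to a dish creates local overdoses, which would fit the inconsistency. Make several small batches at the pilot's concentrations and incubation time, dilute them into the full volume of warm medium, and add that promptly so the cells never dry. The third candidate is density, since sparse cells get more peptide each. Seed the same number per square centimetre, aiming for 70 to 80% confluence.

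Your notes may settle this for free, especially whatever differed in the successful run. Photos help too: a dead patch suggests addition or drying, visible clumps suggest aggregation, and even loss suggests concentration or density. Then spend a few 24-wells comparing the pilot condition, the dish's concentration and depth, and serum-free medium alone, scoring survival the next morning. Include a well from your next large mix to test the complexes themselves. If toxicity persists, cut exposure to two hours and check that editing holds.

With mRNA running low, though, I'd make the next real attempt in 6 to 12 wells exactly as in the pilot, then pool and expand. That uses only 20 to 40% of a dish's RNA. The knockout is heritable, and you need about five to seven days for the surface protein to disappear anyway, by which time RPE-1 cells should give you plenty to sort. Any survivors you still have are worth expanding and sorting too.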